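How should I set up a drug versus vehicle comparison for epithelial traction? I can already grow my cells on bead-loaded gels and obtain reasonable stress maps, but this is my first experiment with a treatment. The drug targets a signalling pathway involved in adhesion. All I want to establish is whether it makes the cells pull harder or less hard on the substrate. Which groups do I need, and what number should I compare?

Most people would choose one coverage, match both groups to it and compare the means. The trouble is that this choice can determine the sign of the answer. Untreated cells may pull almost three times as hard at 80% coverage as in a sealed monolayer. If treated cells remain between those levels, the drug lowers relative traction in one state and raises it in the other, entirely because the controls moved.

Use four groups instead: **vehicle and drug, each at roughly 80% and at complete closure.** Keep nearly sealed fields separate from sealed ones. Pairs of cells are a useful addition for cell-cell forces, but cannot replace sheets.

Begin by finding seeding densities that deliver all four groups on the same day with the same exposure, plating more cells if the drug slows growth. Try coverages in between to find where your baseline shifts. Then run the groups together, starting with two or three gels apiece in at least three independent experiments. Increase that if your pilot is variable.

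For every field, save coverage, cells per area and T = sqrt(mean(tx² + ty²)), where tx and ty are traction components within the cell-covered region. Reconstruct everything identically. Take gel means, then experiment means.

At each coverage, work out E = ln(T_drug / T_vehicle). Subtract the subconfluent E from the confluent E and put a confidence interval on that difference across experiments. This estimates how much the drug effect depends on confluence.

Finally, draw absolute traction against coverage for both groups. Falling controls beside flat treated cells mean that the treated cells lack the usual drop, which does not by itself demonstrate increased contractility. Trust flatness only with a tight interval and traction above noise, and plot against density to look for a crowding contribution.

The reversal has little replication and no established mechanism, so your cells may show a different threshold or none.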